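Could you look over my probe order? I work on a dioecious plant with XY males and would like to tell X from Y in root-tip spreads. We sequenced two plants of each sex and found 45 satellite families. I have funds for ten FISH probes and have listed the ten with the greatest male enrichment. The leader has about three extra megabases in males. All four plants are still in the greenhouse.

I would reassign at least five places without regard to enrichment. Your normalized male/female ratio is approximately R = (A_male + X + Y) / (A_female + 2X), where A is the autosomal amount. Plentiful autosomal copies can conceal a bright Y block, and equal amounts can sit on different arms of X and Y. Even your leader's three megabases could be an autosomal polymorphism.

For those places, take satellites known from relatives' sex chromosomes, then any sharing a RepeatExplorer supercluster with ribosomal DNA. Finish with clearly tandem families, mixing the most abundant with some around 0.1–0.25% of the genome.

Spend the rest on families with R ≥ 2, no female reads or R < 0.75, working down by abundance in each direction. Keep rare, strongly male-biased ones eligible, because they may mark only Y.

These proportions rest on few species, so check the probes on several plants per sex, including your four. Compare arm, position, site number and brightness, and orient shared signals with a second color.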